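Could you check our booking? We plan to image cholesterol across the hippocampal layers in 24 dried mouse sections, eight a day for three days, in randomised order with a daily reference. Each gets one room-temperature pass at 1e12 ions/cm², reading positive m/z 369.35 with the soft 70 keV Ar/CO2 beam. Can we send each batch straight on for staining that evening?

Most people would ask about drift across the days, but your randomisation and reference deal with that.

What concerns me is committing every sample to a technique whose selling point is softness. For a set exposure, keeping molecules whole can come with releasing or ionising fewer of them, and the total falls.

That total is low with Ar/CO2. Your layers are largely grey matter and may come out almost empty, and once stained they can't be rerun. Even 40 keV C60, which fragments cholesterol more, gives more m/z 369 in these conditions. Heavier sputtering is the suggested reason, though it's unproven.

Please book a setup session first. Start with water clusters, around 20,000 molecules at 70 keV, because C60's grey-matter performance ranges from strong to nearly nothing between labs. On spare tissue, give each beam the same dose and compare counts/(dose × area) across about five areas each of cortex and corpus callosum. Schedule the staining once your chosen beam shows cholesterol throughout a section.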